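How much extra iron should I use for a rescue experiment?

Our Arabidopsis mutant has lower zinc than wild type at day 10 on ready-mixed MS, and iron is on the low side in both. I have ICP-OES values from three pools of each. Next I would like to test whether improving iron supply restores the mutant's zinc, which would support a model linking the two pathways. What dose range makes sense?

Settle your base medium before choosing doses. Ready-mixed MS sometimes includes citrate, 50 µM in one product, although standard MS has none. Citrate can both reduce seedling iron and bring out genotype differences in zinc, so extra iron would leave your model ambiguous.

Make MS salt by salt, supplement portions with 0, 50 and 100 µM citrate at equal pH, and remeasure both genotypes alongside your mix. The evidence is limited, so see whether your pattern actually follows citrate. If it does, run the iron series on homemade medium with and without citrate.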